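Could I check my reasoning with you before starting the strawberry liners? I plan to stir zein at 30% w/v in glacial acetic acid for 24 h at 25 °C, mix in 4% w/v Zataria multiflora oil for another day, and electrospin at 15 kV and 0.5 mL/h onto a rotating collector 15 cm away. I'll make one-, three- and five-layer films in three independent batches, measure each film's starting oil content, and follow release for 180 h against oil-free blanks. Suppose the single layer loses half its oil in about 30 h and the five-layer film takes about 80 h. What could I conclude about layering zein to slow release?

Going from 30 h to 80 h is about a 2.7-fold longer half-release time. Because you measure each film's starting oil, evaporation during spinning or a larger initial load won't distort the fractions, and the blanks cover anything the zein itself sheds.

Could the acid and voltage change the zein? Acetic acid is a routine spinning solvent for it, and two days at 25 °C with little water is mild treatment for peptide bonds. The 15 kV drives only a tiny current and mainly stretches the jet. Besides, every film gets the same chemistry, so any slight modification would be shared and wouldn't explain the gap. Extra layers do give the oil a longer route out and less exposed surface per gram, which would explain it well.

If the difference holds across your three batches, you can conclude that building the film up from one layer to five slows release, nearly tripling the half-release time under your test conditions. I'd expect the three-layer film to fall between them.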